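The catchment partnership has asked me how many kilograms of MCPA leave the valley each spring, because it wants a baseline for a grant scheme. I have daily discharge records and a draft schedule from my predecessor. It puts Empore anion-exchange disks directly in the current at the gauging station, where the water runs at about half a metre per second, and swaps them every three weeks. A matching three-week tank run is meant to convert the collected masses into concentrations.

The load depends on getting usable disks back, and this schedule puts that at risk. Uncovered disks in swift water may start deteriorating after roughly a week, until even processing them is difficult. That figure is not well established, though spares left at the gauge would test it. I would only use them for one- to four-day screening.

I will fit 0.2 µm polyethersulfone membranes and run the tank with those in place. Fitting M(t) = M∞(1 − exp(−kt)) gives me MCPA's half-time, ln(2)/k. The sampling rate Rs is the mass-versus-time slope up to then, divided by the mean measured tank concentration.

The three-week interval needs checking too, since some herbicides reach half of equilibrium in six days despite the cover. I will schedule swaps within MCPA's half-time, going longer only if later points hardly alter the slope. Overrunning would understate a steady concentration and hence the baseline.

For each interval, I will multiply M/(Rs × t) by the volume discharged, then sum. The total remains approximate, because time-weighted concentrations miss any link between storm flow and concentration.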